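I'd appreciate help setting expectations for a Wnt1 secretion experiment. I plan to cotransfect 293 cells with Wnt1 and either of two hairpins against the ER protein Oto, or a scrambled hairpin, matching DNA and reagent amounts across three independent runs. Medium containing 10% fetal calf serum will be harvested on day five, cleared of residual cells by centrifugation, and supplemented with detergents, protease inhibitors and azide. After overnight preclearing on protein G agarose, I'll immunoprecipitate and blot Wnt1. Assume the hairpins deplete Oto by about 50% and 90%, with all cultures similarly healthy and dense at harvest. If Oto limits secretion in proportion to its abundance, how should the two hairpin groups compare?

The 90% hairpin should give the strongest Wnt1 band from the medium, the 50% hairpin an intermediate band, and the scrambled control the weakest. Leaving a tenth of the Oto relieves more retention than leaving half. The fold differences are less predictable, because another step in secretion may become limiting.

Ruptured cells could release Wnt1 that centrifugation would not remove, but to create or reverse this order, one hairpin would have to cause substantially more lysis than the other. Your cultures receive matched transfections and finish similarly healthy and dense, so leakage should add a similar background to all three. You can read the graded increase as greater secretion.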